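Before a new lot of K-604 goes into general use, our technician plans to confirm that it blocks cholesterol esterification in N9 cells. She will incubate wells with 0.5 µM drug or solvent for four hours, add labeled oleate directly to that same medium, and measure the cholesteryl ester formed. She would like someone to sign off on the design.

The design is sound. Oleate labeling becomes misleading when K-604 is washed out and the result is read as enzyme recovery, because N9 cells then rebound well above their controls. That kind of experiment needs lysates in mixed micelles with excess cholesterol. Here the label goes into medium that still contains the drug, so the block is never lifted, and the pulse directly answers her question about living cells.

She should use replicate wells with equal solvent concentrations, and add albumin-bound oleate in a small volume so that the drug is barely diluted. After an identical labeling period at 37°C, she should chill and rinse the cells, reserve some lysate for protein, and extract the rest with chloroform:methanol (2:1). TLC will isolate the cholesteryl ester for counting.

Using blank-corrected counts per milligram of protein, percent inhibition is 100 × (1 − treated ÷ solvent control). A large reduction shows that the lot blocks esterification. I am signing off on the plan as written.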